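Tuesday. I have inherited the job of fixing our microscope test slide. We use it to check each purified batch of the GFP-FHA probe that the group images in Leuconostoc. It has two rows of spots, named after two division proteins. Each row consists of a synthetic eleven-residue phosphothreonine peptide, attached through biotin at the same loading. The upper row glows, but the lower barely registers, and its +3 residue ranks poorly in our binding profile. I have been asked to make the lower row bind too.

The usual fix is to install the preferred +3 residue, and its weakness is that it ignores everything beyond the motif. Inside a bacterium, another protein might hold the probe through a second surface or offer most of the reachable phosphothreonine. For that job I would want whole-protein models and mutations on both sides of any suspected contact.

Does any of that apply to my slide? Despite their labels, these spots contain just eleven synthetic residues apiece, equally loaded and already phosphorylated. There is no folded partner supplying an extra surface and no turnover favoring one row. Our peptide profile describes exactly this sort of binding, so I will make the simple edit.

I will order the lower peptide with the preferred +3 residue, with and without phosphate, keeping its linker. I will spot both beside the originals at matched loading, apply one probe batch, and compare background-subtracted intensities at fixed exposure. If the edited phosphopeptide lights up and its unphosphorylated partner stays dark, it becomes the new lower row.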